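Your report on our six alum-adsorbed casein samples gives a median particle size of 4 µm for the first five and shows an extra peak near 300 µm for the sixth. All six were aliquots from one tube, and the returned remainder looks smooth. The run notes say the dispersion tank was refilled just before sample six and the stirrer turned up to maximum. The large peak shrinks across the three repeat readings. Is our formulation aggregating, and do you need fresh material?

The extra peak is almost certainly air bubbles from our measurement, and we don't need fresh material. Nothing here suggests that your formulation is aggregating.

Refilling the tank introduces air, and maximum stirring can draw in more. Laser diffraction reports those bubbles as particles, typically at a hundred to several hundred microns, and the peak fades over successive readings as they escape. Loose clumps breaking up could also give a shrinking peak, but that fits poorly with five normal aliquots from the same tube and a smooth remainder. Particles of 300 µm would usually be visible as specks.

Please use the 4 µm median from the first five samples, and record the sixth as excluded for a probable bubble artifact, citing the run notes.

If you need a clean sixth result, a little of the returned remainder will do, provided it has been refrigerated and never frozen. We would degas the dispersant, confirm a clean background and run it at the original stirrer speed. You can also check it yourself by gently inverting the tube and examining a drop under a low-power microscope, without a coverslip that could crush clumps. Only large solid clumps there, or a peak that persists in the rerun, would justify investigating the formulation.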